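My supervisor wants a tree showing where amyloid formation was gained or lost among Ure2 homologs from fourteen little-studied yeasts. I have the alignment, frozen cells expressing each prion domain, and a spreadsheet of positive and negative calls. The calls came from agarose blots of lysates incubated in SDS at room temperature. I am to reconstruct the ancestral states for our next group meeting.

Every inferred loss depends on a trustworthy negative, and unheated lanes cannot supply that. Unfamiliar amyloids sometimes migrate only after boiling, though nobody knows how often. Before fitting the tree, I'll rerun each lysate in 1% SDS, half boiled for 7 minutes and half unheated, beside a control prion that must dissolve with heat. A polymer smear in either half earns a positive call, including one that never collapses. Only monomer alone in both earns "not detected." I'll check changed calls with thioflavin T, then reconstruct ancestors from the revised table.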